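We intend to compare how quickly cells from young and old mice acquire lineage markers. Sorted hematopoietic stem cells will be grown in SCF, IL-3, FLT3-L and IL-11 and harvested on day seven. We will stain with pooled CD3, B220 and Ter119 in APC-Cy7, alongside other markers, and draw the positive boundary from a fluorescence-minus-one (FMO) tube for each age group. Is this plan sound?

The right control follows from what contributes to a cell's reading. Write the full stain as S = A + P + N + T, where A is autofluorescence, P is spillover from other dyes, N is nonspecific binding of the pooled antibodies, and T is true staining.

Leaving out the pool removes both N and T, so the FMO reads A + P. Signal beyond the FMO is therefore N + T, and it measures true staining only when N is negligible.

That condition can fail in long-term mouse marrow cultures with IL-3, where accumulating mast cells can bind antibodies nonspecifically and appear dimly positive. There, a tube with matched isotype controls replacing the pool estimates A + P + N, and it sets the gate wherever it exceeds the FMO.

Here the cultures start from sorted stem cells and end after one week, when they have no mast cells yet. The mast cell contribution to N is zero, and the FMO accounts for autofluorescence and spillover spread. The plan is sound, so gate each age group on its FMO.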